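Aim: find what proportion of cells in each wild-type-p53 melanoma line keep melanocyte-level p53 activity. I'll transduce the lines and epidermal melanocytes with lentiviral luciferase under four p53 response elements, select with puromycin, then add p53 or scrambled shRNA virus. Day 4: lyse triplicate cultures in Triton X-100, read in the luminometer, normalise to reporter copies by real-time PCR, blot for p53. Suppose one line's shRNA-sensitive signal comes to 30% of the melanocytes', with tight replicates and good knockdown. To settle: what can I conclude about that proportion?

The luminometer responds to the total luciferase released from all the cells in a well. Dividing by reporter copies gives average output per copy, and the shRNA comparison identifies the part that depends on p53. Neither step records which cells made the enzyme.

The main risk is therefore that very different populations give the same total. A reading of 30% would arise if 30% of cells had melanocyte-level activity and the rest had none. It would also arise if every cell ran at 30%, in which case none retains the normal level, or if 3% ran at ten times that level. These alternatives span the whole question, and they are realistic, since p53 activity varies with stress and cell cycle and can come in pulses. Tight replicates cannot separate them, because each well averages thousands of cells, and the blot is another average.

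A lesser concern is that silenced reporter copies count in the PCR while producing no light. Puromycin selection reduces this, but differences in reporter expression between cell types could still shift the mean. Correcting that would not recover the distribution.

The supported conclusion is that this line averages about 30% of the melanocytes' p53-dependent reporter output per copy. The proportion of cells at melanocyte level is undetermined and could be zero, with roughly 30% being only a ceiling if the reporter behaves comparably and melanocytes are fairly uniform. Measuring it requires a single-cell readout, such as a destabilised fluorescent p53 reporter with a constitutive second colour, analysed by flow cytometry against melanocyte and p53-knockdown distributions.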